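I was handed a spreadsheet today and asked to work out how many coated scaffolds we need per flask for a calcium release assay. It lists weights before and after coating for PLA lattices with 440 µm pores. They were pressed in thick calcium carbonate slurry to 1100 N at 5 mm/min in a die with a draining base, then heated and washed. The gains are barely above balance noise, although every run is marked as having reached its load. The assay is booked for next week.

These weight gains come from slurry entering the pores under the plunger and its particles then sticking to hot polymer. My dose therefore depends on the filling step. At 5 mm/min, water probably drained away until the paste could no longer flow inward. The load would still register, so those marks tell me nothing about filling. Simply adding more lattices per flask would mean dosing with nearly bare plastic.

I will section one, then make fresh pieces at 100–200 mm/min straight to 1100 N, keeping slurry and heating unchanged. A spare will show whether the peak stays below yield, and I will lower the stop trigger if it overshoots. Since the evidence for this speed effect is thin, I will also vary speed alone and check that gain levels off and the interior is coated.

After sonication and drying, I would hope for a gain of roughly 6–8% of final mass. Then I can divide the carbonate mass needed per flask by the measured gain per lattice to get the count.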